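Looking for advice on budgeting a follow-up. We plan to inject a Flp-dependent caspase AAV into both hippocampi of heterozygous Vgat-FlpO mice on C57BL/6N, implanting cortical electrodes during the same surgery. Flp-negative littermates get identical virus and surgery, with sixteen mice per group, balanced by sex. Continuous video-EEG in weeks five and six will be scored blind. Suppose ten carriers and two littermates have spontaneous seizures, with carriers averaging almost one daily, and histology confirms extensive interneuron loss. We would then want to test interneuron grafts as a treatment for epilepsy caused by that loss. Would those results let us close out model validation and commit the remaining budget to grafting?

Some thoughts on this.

Ten of sixteen against two of sixteen is about 63% against 13%, with an exact p value near 0.01, so chance is an unlikely explanation. Two weeks of recording at almost one seizure daily also gives plenty of events. But two seizing controls catch my attention. That proportion is compatible with a true rate from roughly 2% to 38%, and suggests that surgery, electrodes, virus or background can produce seizures without the intended ablation.

If those influences acted equally in both groups, the littermates would account for them, including any Flp-independent caspase leak. Yet the groups differ in two ways, since only carriers lose interneurons and only carriers have a modified Vgat allele. That gene loads GABA into vesicles, and inserting a recombinase cassette can reduce expression even when the coding sequence is preserved. I don't know that this line is affected. With one normal allele, the deficit should be at most about half and could be silent in an untouched mouse, while still mattering after bilateral injections and electrode implantation.

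How much would it take? If the allele tripled the background incidence, six of the ten epileptic carriers would have seized without ablation, and ten against six would be unconvincing. That multiplier is only illustrative, but nothing in this design measures it. Histology would confirm that cells died without showing how many seizures their loss caused. Successful grafts would not settle it either, because extra inhibition could suppress seizures of either origin.

I think interneuron loss would probably be the main cause, but I would not close validation on these results. I would first fund about sixteen heterozygous Vgat-FlpO carriers given a matched Flp-dependent AAV lacking caspase, with identical electrodes and blinded EEG, ideally run concurrently. If their seizure burden stays near that of the littermates and well below the ablated carriers, I would commit the remainder to grafting.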